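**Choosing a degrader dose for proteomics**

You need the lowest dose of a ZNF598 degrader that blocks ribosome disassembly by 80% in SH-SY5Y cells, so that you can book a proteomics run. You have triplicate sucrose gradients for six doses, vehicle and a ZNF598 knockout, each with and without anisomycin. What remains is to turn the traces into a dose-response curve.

Build the curve from polysomes, 60S and 80S, since ZNF598 loss suppresses the shift from polysomes into both peaks. Exclude halfmers, the shoulders from an extra 40S. They persist in anisomycin-treated knockouts, so scoring them could make an effective dose miss your threshold.

Express each region as a fraction of total ribosomal absorbance, and take Δ as anisomycin minus unstressed. Percentage inhibition is 100 × (Δvehicle − Δdose)/(Δvehicle − Δknockout). Average the regions whose controls separate well beyond noise. This score is unvalidated for degraders, so check that they agree before choosing.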